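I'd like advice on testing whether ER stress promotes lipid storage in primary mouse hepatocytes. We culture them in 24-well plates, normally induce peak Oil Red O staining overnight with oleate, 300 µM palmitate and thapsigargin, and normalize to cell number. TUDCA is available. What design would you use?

A recipe that gives peak signal may be a poor place to ask what causes it. With several inputs pushing together, enough drive can remain after one is relieved to disguise its role.

Your fatty acids could maintain heavy staining despite TUDCA, making ER stress look irrelevant.

In human iPSC-derived hepatocytes, 500 µM TUDCA reduces thapsigargin-enhanced lipid at 0–50 µM palmitate, yet 200 µM can conceal the effect altogether. The explanation is incomplete and mouse thresholds may differ, so treat this as something to check. Hold oleate at 25 µM and try 0, 50, 100, 200 and your usual 300 µM palmitate. At every level, compare fatty acids alone with added thapsigargin, each with and without TUDCA beforehand. If load is hiding rescue, it should appear lower in the series. Confirm it in separate isolations at the lowest load where thapsigargin clearly increases staining.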